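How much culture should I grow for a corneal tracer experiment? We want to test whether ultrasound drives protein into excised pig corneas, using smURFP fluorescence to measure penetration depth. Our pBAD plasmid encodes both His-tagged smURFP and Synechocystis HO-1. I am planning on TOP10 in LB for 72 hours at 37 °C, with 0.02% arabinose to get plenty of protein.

The 0.02% arabinose is what stands out. At that level, roughly four chains in five can lack biliverdin even though HO-1 is present. Empty chains would enter the cornea unseen, and a dim tracer could make penetration look shallower than it is. Dropping to 0.002% can get about nine chains in ten loaded. There is little replication behind those proportions, so check them before choosing a volume.

Grow a small culture at each concentration, purify both, and record protein yield and A642/A280. A higher ratio means better loading, while intact-protein LC-MS gives the actual fraction. Expect less protein with less inducer, and let the pilot tell you how much less.

If detecting the deepest tracer calls for nearly full occupancy, shake the weakly induced protein at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. Run it over nickel resin again to clear the unbound biliverdin.

Provided the ratio improves and the yield is workable, switch to 0.002% and calculate your culture volume from that pilot.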